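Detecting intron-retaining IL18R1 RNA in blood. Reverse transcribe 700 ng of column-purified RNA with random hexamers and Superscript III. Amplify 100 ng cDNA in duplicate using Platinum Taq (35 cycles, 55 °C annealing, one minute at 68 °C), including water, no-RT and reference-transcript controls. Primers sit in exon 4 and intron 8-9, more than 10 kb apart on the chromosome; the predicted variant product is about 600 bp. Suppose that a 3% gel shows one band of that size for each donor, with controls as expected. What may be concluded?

Let's begin at the column, which lets some genomic DNA through along with the RNA. Our intronic primer can bind that DNA, but the product would exceed 10 kb, far beyond what Taq makes in a one-minute extension, and it would not run at 600 bp. A shorter genomic product should also appear without reverse transcriptase, and that lane is blank. We can dismiss DNA as the source.

Next, 35 cycles with annealing at 55 °C give the primers some opportunity to misprime on abundant blood cDNA. But an unrelated product would have to match our predicted size and be the only visible band in every donor. A 3% gel resolves this range reasonably well, so that coincidence is unlikely, and sequencing the band would settle its identity.

Now consider the lysis and the hexamers. Whole-cell extraction includes nuclear RNA, and hexamers copy it whether or not processing is finished. Wholly unspliced RNA is too long to give our band, just like the DNA. However, a transcript that has lost the upstream introns while still awaiting removal of intron 8-9 would give the same product as a stable variant. Endpoint PCR needs few such molecules, so they could well contribute. This limits what we say about the RNA's fate, although it is still spliced RNA containing the intronic sequence we set out to detect.

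We may conclude that each donor's blood contains IL18R1 RNA with the intervening upstream introns removed and intron 8-9 sequence present, at least as far as the primer. We should sequence the product to confirm the junctions. The gel does not establish abundance, retention of the entire intron or translation. To claim a mature, exported isoform, we would go on to test cytoplasmic polyadenylated RNA and map its 3′ end.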